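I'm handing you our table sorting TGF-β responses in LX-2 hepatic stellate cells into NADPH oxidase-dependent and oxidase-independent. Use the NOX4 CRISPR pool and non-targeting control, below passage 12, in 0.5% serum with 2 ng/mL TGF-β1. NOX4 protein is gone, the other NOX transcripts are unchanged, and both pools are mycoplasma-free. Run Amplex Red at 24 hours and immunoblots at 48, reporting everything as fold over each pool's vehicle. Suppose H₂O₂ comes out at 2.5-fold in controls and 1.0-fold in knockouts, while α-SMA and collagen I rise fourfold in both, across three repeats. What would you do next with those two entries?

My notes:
The tempting move is to put α-SMA and collagen I straight into the oxidase-independent column, so I should work out what those numbers would support. Surviving unedited cells are a poor explanation. With NOX4 protein gone and the peroxide rise abolished, a small minority could hardly deliver the full fourfold induction.

Normalising each pool to its own vehicle could conceal a lower baseline in the knockouts, but the existing blots will show that, and the table classifies responses, which would still be intact. Collagen also leaves the cell, so a lysate band says little about secretion or crosslinking. That limits the entry to cellular collagen I, though α-SMA stays inside and tells the same story.

The oxidant itself is where I get stuck. Amplex Red sees peroxide that escapes into the medium during one window at 24 hours. Anything made in an endosome and consumed by nearby peroxiredoxins or a target cysteine never reaches it, and a burst in the first hour is long gone. Stellate cells can also use NOX1 and NOX2, which are switched on by assembly with Rac and cytosolic subunits, so unchanged transcripts do not mean inactive enzymes. A value of 1.0 says only that the late extracellular increase needs NOX4. Another oxidase could be driving both markers in both pools, and our column heading makes a claim about the whole family.

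I would be confident recording both inductions as not requiring NOX4 under these conditions, but filing them as oxidase-independent carries a real risk of being wrong. I will leave that classification open and repeat the TGF-β1 blots in a verified p22phox knockout pool, which disables NOX1 through NOX4 together and avoids the off-target effects of diphenyleneiodonium. Since NOX5 and the DUOX enzymes do not need p22phox, I will look at their actual expression levels in our transcript data. If those are negligible and induction survives, both entries go in the independent column.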